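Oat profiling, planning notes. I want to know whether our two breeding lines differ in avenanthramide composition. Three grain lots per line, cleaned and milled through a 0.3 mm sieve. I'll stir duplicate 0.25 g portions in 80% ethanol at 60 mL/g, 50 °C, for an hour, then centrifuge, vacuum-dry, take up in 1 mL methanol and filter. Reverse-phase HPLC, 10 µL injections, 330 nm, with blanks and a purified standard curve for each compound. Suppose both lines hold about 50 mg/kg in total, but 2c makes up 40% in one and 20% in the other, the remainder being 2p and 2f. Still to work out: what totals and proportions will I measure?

I should measure close to 50 mg/kg in both lines, with 2c at about 40% (20 mg/kg) in one and 20% (10 mg/kg) in the other. Together, 2p and 2f will account for about 30 and 40 mg/kg respectively.

Each portion holds 12.5 µg in total, giving 12.5 µg/mL in the vial. For 2c, that means 5 or 2.5 µg/mL, or 50 or 25 ng per injection, comfortably measurable at 330 nm. Individual standard curves take care of differences in detector response.

Is 0.25 g too little flour? It would be if a few bran fragments could dominate a portion, but at under 0.3 mm there are roughly ten thousand particles or more, so mixed flour will sample well. Even a 1 mg weighing error is only 0.4%. Each portion gets 15 mL of solvent, which is ample, and the few percent left in the pellet will be similar for both lines and barely affect the proportions.

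I'll keep the portion size. The twofold difference in 2c share should be clear.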